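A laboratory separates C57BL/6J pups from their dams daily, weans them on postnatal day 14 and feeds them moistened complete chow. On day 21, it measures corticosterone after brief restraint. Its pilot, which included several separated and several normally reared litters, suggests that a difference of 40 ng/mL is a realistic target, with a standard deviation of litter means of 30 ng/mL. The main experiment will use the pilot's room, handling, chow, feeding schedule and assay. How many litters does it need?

The size of a corticosterone effect in early-weaned pups depends on what they eat. Recovery gels that are low in protein and fat and lack vitamins can, when fed alone, reduce weight and raise resting corticosterone, whereas moistened chow tends to leave both near control values. An estimate obtained on gel therefore cannot be used to plan an experiment on chow.

Here, the pilot and the main experiment use the same complete chow on the same schedule, and they measure the same outcome. The estimate carries over, and the ordinary calculation applies.

For 80% power at a two-sided α of 0.05, the number of litters per group is approximately 16 × (SD/difference)². The standard deviation is that of litter means, because littermates are not independent. Substitution gives 16 × (30/40)² = 9 litters per group.

The laboratory should plan on about nine separated and nine normally reared litters, adding a margin for lost litters and the usual uncertainty of a pilot. It can then compare litter means as intended.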